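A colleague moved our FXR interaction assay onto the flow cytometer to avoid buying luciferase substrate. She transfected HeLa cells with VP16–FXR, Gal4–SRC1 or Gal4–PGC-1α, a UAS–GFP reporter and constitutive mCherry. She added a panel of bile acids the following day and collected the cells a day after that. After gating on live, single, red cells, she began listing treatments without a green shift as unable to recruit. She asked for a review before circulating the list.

Green fluorescence in this design arises when ligand-bound FXR meets the Gal4-tethered coactivator and brings VP16 to the reporter. A dark cell therefore means only that too little of this complex formed. FXR can need its partner RXR for that step, even though Gal4 provides the attachment to DNA, and switching detectors does not change the interaction.

The missing RXR is the chief weakness of her attempt. HeLa cells without a supplement can show no PGC-1α recruitment with an agonist as strong as obeticholic acid, while weaker bile acids wrongly appear inert toward SRC1. No gating can recover that signal. She should hold the list and do the following.

1. Start from 50 ng reporter and 5 ng of each fusion per 96-well transfection, with a fixed amount of mCherry plasmid, scaling up for larger wells.
2. Add RXRα bearing neither Gal4 nor VP16 at several levels around 5 ng, alongside wells given none. Balance the DNA with empty vector. These amounts come from luciferase work and may need adjusting.
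3. For each coactivator, apply vehicle, obeticholic acid or a weak agonist such as lithocholic acid 24 hours after transfection. Collect 24 hours later.
4. Using identical gates, divide GFP/mCherry with ligand by GFP/mCherry with vehicle from the same mix. Look at the vehicle distributions as well, in case RXR shifts them.
5. Select the smallest RXR input that gives a distinct, repeatable shift, and repeat the entire panel at that input.
6. Run empty VP16 in place of the receptor, leaving RXR in, to show that the shift depends on FXR.

Should obeticholic acid still do nothing, she should verify RXR before suspecting cell entry, although conjugated bile acids may need a transporter. Her revised list should state that RXR was present, since it could contact the coactivator directly. The basis for this advice is narrow, covering one cell line and two coactivator constructs, so her own paired wells must show how much it helps.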